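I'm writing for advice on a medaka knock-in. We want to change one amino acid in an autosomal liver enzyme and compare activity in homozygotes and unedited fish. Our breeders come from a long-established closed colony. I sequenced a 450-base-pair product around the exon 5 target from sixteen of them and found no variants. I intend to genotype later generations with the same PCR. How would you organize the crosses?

Begin by establishing that each breeder has two copies of exon 5. A chromosome with a deletion covering a primer site contributes nothing to your PCR, so a carrier looks wild type. Later, a knock-in opposite that deletion would look homozygous, and you could blame the substitution for activity lost through a missing copy. Your colony may have no such allele, but these reads cannot tell you.

1. Amplify exons 5 and 6 and an unlinked control from both sexes. Treat repeated target failure with a working control as a possible homozygous deletion. Map it with further amplicons and confirm it by sequencing cDNA across the gap.

2. Even if everything amplifies, test every breeder by quantitative or digital PCR against a single-copy autosomal gene. Check that your assay resolves a twofold difference, then retain fish near 1 and remove those near 0.5. This is the decisive test.

3. Mate single pairs, checking offspring copy number and enzyme activity before pooling.

4. Accept a knock-in homozygote only when it has two copies and both parents carried the substitution.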